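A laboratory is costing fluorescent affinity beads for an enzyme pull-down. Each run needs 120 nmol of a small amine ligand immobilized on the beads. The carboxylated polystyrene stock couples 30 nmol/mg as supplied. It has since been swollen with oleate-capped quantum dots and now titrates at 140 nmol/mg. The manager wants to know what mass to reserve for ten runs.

A quick division by 30 gives 40 mg, which could leave most of the runs unsupplied. Dividing by 140 is worse.

Question 1: Why does neither number apply?

The dots lodge at the surface and probably obstruct sites that the original stock offered. Titration conceals this because protons reach groups, apparently including oleate, that the ligand cannot.

Question 2: Which measurement belongs in the budget?

Use reporter capacity, determined in replicate on loaded beads alongside the stock. Treat 5 mg with excess EDC/sulfo-NHS (pH 5, one hour), followed by saturating N-APPA (pH 8, overnight). Wash, cleave with 4 mM TCEP for 45 minutes, and pellet. Pool the supernatant with two washes and read at 343 nm. Then C = 10⁶AV/(8,000lm) nmol/mg, with A blank-corrected, volume V in mL, path l in cm and mass m in mg.

Question 3: How much should be reserved?

Ten runs require at least 1,200/C mg. If about a third of the capacity remains, that is roughly 120 mg. The fraction is uncertain, so measure C before committing.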